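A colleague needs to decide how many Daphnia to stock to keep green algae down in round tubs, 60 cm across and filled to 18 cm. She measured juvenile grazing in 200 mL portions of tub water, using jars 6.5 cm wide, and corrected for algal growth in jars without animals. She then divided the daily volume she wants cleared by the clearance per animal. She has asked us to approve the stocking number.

Remeasure clearance in vessels proportioned like the tubs before approving a number. Water depth divided by diameter is 0.3 in the tubs but about 0.9 in her jars. At equal volume, the higher ratio makes Daphnia rest more, swim more slowly and clear less water. Dividing by a depressed rate would overstate the animals needed. Her growth correction cannot catch this, and neither would an oxygen reading.

For 200 mL at r = 0.3, D = (4V/(πr))^(1/3) gives a dish 9.5 cm wide, filled to about 2.8 cm. Run these beside her jars, with six grazed and six ungrazed vessels per shape. Match body size, animals per litre, starting food and intermittent mixing. Calculate clearance as V × ln(Cc/Cg)/(Nt), where Cc and Cg are final ungrazed and grazed algal densities, N is animal number and t is time in days.

Base a provisional stocking number on the dishes, then verify it in a real tub. Matching proportions is an inference, and the tubs are far deeper than the few centimetres the evidence covers. Directional light may also override the pattern.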